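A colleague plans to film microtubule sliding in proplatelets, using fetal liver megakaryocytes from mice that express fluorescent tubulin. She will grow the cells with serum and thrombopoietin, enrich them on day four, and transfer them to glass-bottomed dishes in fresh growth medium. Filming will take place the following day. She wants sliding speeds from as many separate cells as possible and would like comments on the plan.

The change most worth making is to the medium in the imaging dishes. Her sample size depends on how many cells form proplatelets, and in at least some mouse fetal liver cultures, more do so within 24 hours when serum is absent. Fresh growth medium could leave her with fewer cells to film.

The first stage can stay, using DMEM with serum and 50 ng/mL thrombopoietin for her planned 96 hours, although 72 also works. After the gradient, she should wash the cells gently and plate them without serum for 24 hours. Changing over straight after enrichment is effective and convenient, though nobody can yet say it is the best timing.

Published experience is mixed across laboratories, so she should confirm the benefit before reserving the microscope. For three independent preparations, she should put half the enriched cells in each medium, on her actual imaging dishes, at one density and one thrombopoietin concentration. At 24 hours she should count both the proplatelet-bearing cells and all live megakaryocytes. Percentages alone could mislead her, because a dish that has shed its round cells scores higher while offering no more to film. A different batch of serum would call for another comparison.

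She should also keep to one medium throughout the dataset and report it. Marrow-derived megakaryocytes develop more tips, with smaller diameters, under serum-free conditions, which is a reason to inspect the shape of her fetal liver cells during the pilot.

If filming turns out to require serum, she could test 50 nM palbociclib for 24 hours beside a DMSO control. This CDK4/6 inhibitor increases formation in mouse marrow cells, but she would have to establish that it helps hers.

I recommend going ahead with the pilot. If it shows a greater number and proportion of forming cells with acceptable survival, she should film in serum-free medium, and otherwise follow her original plan.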